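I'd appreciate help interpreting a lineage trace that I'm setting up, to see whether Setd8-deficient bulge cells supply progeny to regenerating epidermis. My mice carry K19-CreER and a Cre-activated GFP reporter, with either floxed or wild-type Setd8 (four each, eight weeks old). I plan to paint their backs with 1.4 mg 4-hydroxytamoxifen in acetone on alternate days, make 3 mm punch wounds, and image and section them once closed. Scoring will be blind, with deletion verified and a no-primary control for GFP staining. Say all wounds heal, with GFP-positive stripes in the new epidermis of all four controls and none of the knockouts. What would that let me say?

A GFP-positive stripe requires a labelled cell to survive, leave the follicle and produce descendants in the new epidermis. Stripes in all four controls would show that induction, wounding and detection are adequate to reveal this contribution.

One concern is that the knockouts might start with fewer labelled bulge cells. Both groups share the driver, reporter and dose, however, so initial recombination should be similar. The imbalance would also need to be severe. Many follicles border a 3 mm wound, and halving the labelling should give fewer stripes, rather than none in every animal. As a rough illustration, five stripes per control wound would still predict ten across four half-labelled knockouts. Counting GFP-positive bulge cells beside the wound in the planned sections would show the starting pool that remains. Any marked depletion would most likely be a consequence of Setd8 loss itself.

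Reporter activation and Setd8 deletion are separate recombination events, so some green cells could retain Setd8. That would tend to produce stripes in knockouts, however, and cannot explain their absence.

The result would support the conclusion that Setd8-deficient bulge cells make no detectable contribution to the regenerated epidermis at closure, whereas wild-type bulge cells do. It would also show that these wounds can close without a lasting contribution from the targeted cells, presumably using interfollicular epidermis and other unrecombined cells. It would not distinguish death from failed division or migration, although death on attempted division is likeliest given Setd8's function, nor show that the entire bulge is dispensable.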